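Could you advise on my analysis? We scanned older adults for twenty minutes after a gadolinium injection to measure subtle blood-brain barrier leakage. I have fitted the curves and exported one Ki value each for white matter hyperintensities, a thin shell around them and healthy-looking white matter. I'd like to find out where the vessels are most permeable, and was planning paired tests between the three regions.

Export the Patlak intercept, plasma volume (vp), as well. Ki mixes permeability with vessel surface, and paired tests cannot separate them. Fit `mmrm(Ki ~ region + us(region | id), data = d)`, repeat with `+ vp`, and publish both sets of contrasts beside regional vp. See which way vp moves in your lesions and shells, since findings vary between labs. A persisting increase points towards greater permeability. If it fades, leakier vessels remain possible: lesions may have fewer, wider vessels containing more plasma per unit wall, so adjusting can overcorrect.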